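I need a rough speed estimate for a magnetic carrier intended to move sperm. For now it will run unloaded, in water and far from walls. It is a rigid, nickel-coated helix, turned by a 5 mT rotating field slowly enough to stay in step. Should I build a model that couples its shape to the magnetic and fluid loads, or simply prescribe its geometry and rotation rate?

Prescribing a swimmer's motion while a field holds its body does call for some thought. A flexible, self-driven tail can respond to restraint with a different stroke. Bull sperm in magnetic caps, for example, can travel about 1.6 times faster in a static steering field without beating faster, probably because curbing head yaw changes the waveform. A model with a fixed beat misses most of that gain.

Such a response needs a stroke that is free to change, however, and your carrier has none. Being rigid, it keeps its shape, and being in step, it turns at the rate you set. A coupled model would just return the geometry you started with.

Take the second route. Enter the helix dimensions and the field's rotation rate, and solve for the forward speed at which the net axial force is zero.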